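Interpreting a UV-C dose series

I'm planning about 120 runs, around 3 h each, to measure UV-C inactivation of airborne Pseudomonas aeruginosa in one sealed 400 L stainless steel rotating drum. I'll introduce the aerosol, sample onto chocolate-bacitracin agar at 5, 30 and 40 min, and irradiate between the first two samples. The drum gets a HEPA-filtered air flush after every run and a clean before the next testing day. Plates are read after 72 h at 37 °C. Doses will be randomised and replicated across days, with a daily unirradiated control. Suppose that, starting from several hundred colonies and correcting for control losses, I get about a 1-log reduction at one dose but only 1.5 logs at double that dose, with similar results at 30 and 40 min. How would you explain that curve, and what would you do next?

I would read this as tailing, most likely because some cells receive less UV-C than the nominal dose. Next, I would add intermediate and higher doses, sample more air after irradiation, and check how uniform the exposure is.

First-order killing would turn 1 log into 2 logs at double the dose. Your second increment removes only about two-thirds of the remaining cells, compared with 90% for the first. Shielding within clumps or dried residue, or poorly lit parts of the drum, could each do that. Agreement at 30 and 40 min argues against continuing recovery or mixing over that interval.

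Could it be a counting floor? Starting from 300 colonies, you would see roughly 10 where 3 were expected. That is shaky on one plate but convincing across randomised replicates. Carryover would have to supply about seven colonies per sample after a HEPA flush, which seems unlikely and is easily checked with a pre-run air sample.

If the extended series still bends, fit a two-population model, since extrapolating the initial slope would overstate disinfection.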